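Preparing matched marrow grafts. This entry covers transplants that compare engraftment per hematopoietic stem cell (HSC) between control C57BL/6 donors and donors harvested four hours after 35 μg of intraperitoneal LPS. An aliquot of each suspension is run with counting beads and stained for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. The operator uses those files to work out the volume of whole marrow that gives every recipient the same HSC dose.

1. Count live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, because their number appears stable under these conditions. Evidence is sparse, so compare your groups' totals.
2. Log CD201 separately, and never require it or substitute it for Sca-1. LPS lowers it within four hours, hiding cells that are still present.
3. Calculate concentration as (HSC events ÷ bead events) × beads added ÷ aliquot volume, then divide the target dose by that concentration. A CD201 gate that missed half the cells would double the graft and distort engraftment per HSC.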